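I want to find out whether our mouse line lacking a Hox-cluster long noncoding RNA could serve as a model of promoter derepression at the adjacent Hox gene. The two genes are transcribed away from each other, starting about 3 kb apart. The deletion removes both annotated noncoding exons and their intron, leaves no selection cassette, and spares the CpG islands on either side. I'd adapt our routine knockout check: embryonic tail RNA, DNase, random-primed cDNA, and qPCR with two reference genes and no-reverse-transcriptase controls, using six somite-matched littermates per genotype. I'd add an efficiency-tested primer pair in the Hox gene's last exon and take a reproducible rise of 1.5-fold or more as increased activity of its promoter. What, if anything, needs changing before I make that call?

The call requires that extra last-exon RNA reflect extra initiation at the Hox gene's own promoter. Somite matching deals with developmental stage, DNase and no-reverse-transcriptase controls deal with genomic DNA, and tested primers with two references make a 1.5-fold change reasonable to measure. With no cassette, there is also no foreign promoter to drive the neighbor.

The deletion does more than remove an RNA, however, since it also joins sequences that were previously apart. Because the genes diverge, any residual transcription in the noncoding gene's original direction heads away from the Hox gene and is harmless to this assay. But the spared CpG island on the far side now lies closer to the Hox gene by the whole length of the deletion. Such islands often initiate transcription in both directions, and any termination signals within the deleted stretch are gone. A transcript starting there could cross the junction and the remaining few kilobases, then continue through the Hox gene on its sense strand.

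The proposed assay would count that transcript. Random priming copies long, unspliced and nonpolyadenylated RNA, and last-exon primers cannot tell where a molecule began. The signal would be reproducible, specific to mutants and dependent on reverse transcriptase, so it would pass every listed control while the Hox promoter remained unchanged. Exon-junction primers would not settle the matter, because an upstream transcript could use the same splice sites. Such readthrough is only a possibility in this line, but nothing stated excludes it, and it would make the line unsuitable as a model of promoter derepression.

I would keep the qPCR as a measure of abundance and add two checks in both genotypes. First, use strand-specific RT-qPCR just upstream of the Hox start site to look for RNA running into the gene. Second, use a quantitative, cap-dependent 5′-end assay to establish where the additional transcripts begin. Call the promoter derepressed only if starts at its normal site increase and incoming transcription cannot account for the rise.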